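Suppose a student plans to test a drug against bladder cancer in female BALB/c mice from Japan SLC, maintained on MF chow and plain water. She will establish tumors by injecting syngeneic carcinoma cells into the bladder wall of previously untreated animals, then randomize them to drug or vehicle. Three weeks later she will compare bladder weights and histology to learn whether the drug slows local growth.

**1. When does examining only the bladder miss most urothelial cancers in mice of this kind?**

It does so when they drink 0.05% BBN for 17–20 weeks while eating MF chow. That exposure mainly produces invasive carcinoma in the renal pelvis or ureter, the likely cause of their marked weight loss and early deaths. Such experiments need a fixed diet and sections of both upper tracts along with the bladder.

**2. What determines where the tumors start in her experiment?**

The needle does. Her mice share that strain, sex, supplier and feed, but they drink plain water and receive no carcinogen. Their tumors grow from cells placed in the bladder wall, so the site at which BBN would induce cancer has no bearing on her readout.

**3. Should she alter the animals or the tissue collection?**

No. Bladder weight and histology measure the local growth she is asking about. She should confirm engraftment, monitor welfare as usual, score the slides blind and carry out the comparison as planned.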